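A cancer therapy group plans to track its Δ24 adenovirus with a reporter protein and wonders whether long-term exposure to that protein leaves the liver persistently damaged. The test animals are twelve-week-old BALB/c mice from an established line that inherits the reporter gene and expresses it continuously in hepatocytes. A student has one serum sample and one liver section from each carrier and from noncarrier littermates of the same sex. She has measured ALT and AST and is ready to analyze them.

Question 1. Most people would first compare the two groups' enzymes directly. Is that appropriate?

Yes. She should use Welch's t test for each enzyme, on logged values if they are skewed, report confidence intervals, and score the sections blind. One sampling age is reasonable for a question about persistent damage under steady exposure.

Question 2. When would a single bleed mislead, and does that apply here?

It can mislead after an intravenous dose of Δ24 virus. An enzyme rise near 12 hours tracks capsid-associated Kupffer cell death, while potentially severe injury at 48–72 hours is linked to viral gene expression in the liver. These mice inherited the reporter and received no virus, so neither process is present. Her analysis can proceed unchanged.

Question 3. What would normal results allow her to conclude?

She could report no evidence of persistent injury at this age and expression level. The vector itself would still need testing in both windows. Because its pattern differs among labs, she should confirm the timing in a pilot using the intended dose and strain.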